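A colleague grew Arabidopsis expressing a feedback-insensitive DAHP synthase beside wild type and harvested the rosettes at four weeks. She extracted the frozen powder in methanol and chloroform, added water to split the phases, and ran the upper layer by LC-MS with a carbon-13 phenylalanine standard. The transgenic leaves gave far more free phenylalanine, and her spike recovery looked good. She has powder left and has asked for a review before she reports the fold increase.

She should re-extract the powder and split the phases at pH 10. To each 175 µL of supernatant, she should add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10, then freeze-dry the upper phase and resuspend it in 100 µL of 80% methanol containing 1 mM NaOH.

Plants like hers accumulate arogenate, and an unbuffered extraction turns about half of it into phenylalanine. Wild type has little to convert, so her fold increase is probably exaggerated. Phenylalanine can read up to sixfold too high, although that figure rests on limited evidence. Her labelled standard and spike track losses and cannot reveal newly formed phenylalanine.

She also needs zwitterionic HILIC separation, because surviving arogenate yields phenylalanine ions inside the spectrometer. Of the two negative-mode peaks at m/z 164.071, she should count only the one matching the standard's retention time. The later one is arogenate.

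A parallel aliquot processed with water and no NaOH provides the check. Higher phenylalanine with lower arogenate there indicates conversion.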